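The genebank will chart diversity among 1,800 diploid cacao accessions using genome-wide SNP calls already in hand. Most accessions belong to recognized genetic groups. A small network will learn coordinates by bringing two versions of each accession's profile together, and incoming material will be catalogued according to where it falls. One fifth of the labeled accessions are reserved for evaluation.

Cacao genotypes arise from parental allele draws, so related trees differ without any missing-data flag. We will therefore generate versions mainly by flipping alleles. Each version receives a deliberately unrealistic rate, uniform on 0–0.99, at which homozygous calls become heterozygous and heterozygous calls become either homozygote equally. Supplementary masking follows. Masking alone, at any intensity, leaves visible calls exact and risks roughly quadrupling assignment errors. Because that margin is uncertain for cacao, we will compare masking, flipping and both on the reserved accessions.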